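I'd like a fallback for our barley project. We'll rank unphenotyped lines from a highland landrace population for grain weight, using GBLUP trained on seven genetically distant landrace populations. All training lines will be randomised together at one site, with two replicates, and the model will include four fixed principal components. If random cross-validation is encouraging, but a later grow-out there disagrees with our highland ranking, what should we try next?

The usual suspect would be confounding between population and trial site, but randomising everything at one site rules that out. Marker effects may simply transfer poorly between distant populations, but another suspect is that part of your model is fitted without shrinkage and then used on a group it has never encountered. When a predictor spans only a narrow range during fitting, its estimated effect can be mostly error, and new cases spanning a wider range magnify that error.

Your components are those predictors, and the highland lines are the new cases. A bad slope could outweigh useful marker information and reorder the lines, leading you to abandon a training set that was actually serviceable. Fixed components occasionally cause large losses in a highly structured grass, probably by this route. Other labs' findings go both ways, so regard it as a possibility to test in your barley.

Refit with the intercept as the only fixed effect, using phenotypes corrected for design but not for population, and a relationship matrix containing all eight populations. Simply exchanging the components for a population factor may also cost accuracy. Then leave each of the seven training populations out altogether and score the competing models within it, because random folds can make them look identical. If the components are at fault, you may see a sharp drop in just one or two populations, so read the individual results as well as their mean. You can do this before the grow-out, and I would rank with the intercept-only model unless another beats it consistently.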